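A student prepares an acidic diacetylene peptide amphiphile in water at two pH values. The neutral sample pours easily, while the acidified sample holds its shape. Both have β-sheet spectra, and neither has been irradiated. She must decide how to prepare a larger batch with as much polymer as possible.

Question 1. Should she choose the gel?

She should not choose on firmness. Suppressing charge can strengthen assembly yet reduce polymerization, probably because the reaction requires a specific molecular orientation.

Question 2. Where should she begin?

She should start with the pH 7 liquid, which can already contain reactive fibers.

Question 3. What should settle the choice?

Measured polymerization should, since evidence for a general optimum is slight. She should irradiate 5 mM samples equally at pH 5, 7 and 9 without added salt, integrate absorbance across 400–700 nm, and refine around the highest value.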